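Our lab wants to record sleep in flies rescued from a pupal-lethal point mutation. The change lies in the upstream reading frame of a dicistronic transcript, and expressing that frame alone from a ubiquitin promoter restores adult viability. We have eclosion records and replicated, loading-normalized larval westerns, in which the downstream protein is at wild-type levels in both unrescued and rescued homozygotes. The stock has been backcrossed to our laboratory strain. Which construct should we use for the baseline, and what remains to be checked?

Use the single-gene construct you already have. Both coding sequences are needed when a mutation in a shared message lowers the partner protein, or when nobody has checked, since survival can conceal a deficit that affects behavior. Your westerns answer that question. The downstream protein is normal with and without the transgene, so this allele leaves no second shortage to correct.

Keep the ubiquitin promoter and finish the routine checks. Score all adults from several crosses for visible abnormalities before loading any into monitors, and confirm that rescued homozygotes emerge in the expected proportion. Record them beside your laboratory strain, matching age, sex, food and lighting. After a day of acclimation, compare total sleep, bout length and activity while awake over several days. Waking activity helps distinguish a weak fly from a sleepy one.

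Also record wild-type flies bearing zero, one or two transgene copies, with controls for the insertion site, in case extra upstream protein alters sleep. If those comparisons show no meaningful differences, this stock can serve as your baseline.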